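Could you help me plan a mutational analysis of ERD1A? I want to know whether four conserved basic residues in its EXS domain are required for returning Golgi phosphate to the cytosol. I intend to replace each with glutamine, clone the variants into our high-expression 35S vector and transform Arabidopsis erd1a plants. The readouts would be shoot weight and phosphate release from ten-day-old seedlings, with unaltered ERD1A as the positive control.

Replace 35S with the gene's own promoter first, or your positive control will appear to fail. Heavily overexpressed ERD1A restores growth, yet the seedlings shed two to three times the normal phosphate, no less than erd1a itself. Neither readout would tell you which variants support normal flux.

Make several native-promoter lines for each variant and for unaltered ERD1A, which normalizes release when expressed this way. Measure their efflux alongside wild type and erd1a. Once that control reads normal, pursue the variants that are expressed but still release too much.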